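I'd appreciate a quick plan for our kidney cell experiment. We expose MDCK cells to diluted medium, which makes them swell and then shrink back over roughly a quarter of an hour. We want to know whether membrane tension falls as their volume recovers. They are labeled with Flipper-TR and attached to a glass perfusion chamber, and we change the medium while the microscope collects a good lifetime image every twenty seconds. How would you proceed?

Flipper-TR lifetime generally rises when a cell's membrane is stretched and falls as it relaxes. When relaxation would finish before imaging could begin, you can preserve a difference by fixing prestained cells mid-response, checked against an identically fixed osmotic pair. Your medium changes during acquisition, so you already capture the whole event. Carry on live. Record a baseline, switch solutions, and follow the same cells through recovery, with an isotonic switch as the control. Then plot each cell's lifetime change alongside its size to see whether they decline together.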